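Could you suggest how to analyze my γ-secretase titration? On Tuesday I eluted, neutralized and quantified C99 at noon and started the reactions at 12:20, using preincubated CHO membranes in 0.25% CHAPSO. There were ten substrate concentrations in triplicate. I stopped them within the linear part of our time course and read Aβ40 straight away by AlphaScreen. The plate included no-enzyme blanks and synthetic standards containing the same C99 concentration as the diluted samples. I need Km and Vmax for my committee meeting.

The usual approach is to convert counts to Aβ and fit a saturation curve. Its flaw is that it trusts reaction samples to behave like synthetic standards. That can fail when C99 has been frozen, especially for more than a week at −80°C. The plateau stays high while low-substrate points scatter, lag or step, probably because aggregates bridge the donor and acceptor beads.

Your C99 entered the reactions twenty minutes after preparation and was never stored, so that concern does not apply. Go ahead with the ordinary analysis.

1. Fit the standard curve. C99 competes for the N-terminal antibody and lowers the signal, but your matched standards already account for this.
2. Confirm that the diluted samples fall within the linear range, typically about 0.25–20 nM Aβ. Flag readings outside it instead of extrapolating.
3. Convert counts to concentrations, subtract the corresponding no-enzyme values, and multiply by each dilution factor.
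4. Calculate rates over the production interval established by your time course, allowing for the initial Aβ40 lag of roughly 10 minutes. Normalize to membrane protein if you want a specific activity.
5. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, where [S] is the C99 concentration in the reaction before dilution for reading.
6. Inspect the residuals as you would for any enzyme, and check that your concentrations extend well below and above the fitted Km. Both parameters will be poorly defined if the curve never approaches a plateau.
7. Report Vmax and Km with confidence intervals, noting that the triplicates describe variation within one preparation.

On your slide, call the result the apparent Km for Aβ40 production, because the Aβ40 share of total cleavage falls as substrate rises. You can do all of this with Tuesday's plate.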